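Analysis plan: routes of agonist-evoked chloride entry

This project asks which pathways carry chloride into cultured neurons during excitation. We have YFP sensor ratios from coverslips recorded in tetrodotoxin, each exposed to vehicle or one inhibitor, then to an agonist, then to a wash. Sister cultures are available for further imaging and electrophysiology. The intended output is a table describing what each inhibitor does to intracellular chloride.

The table will list baseline shift, evoked peak and recovery separately, with peaks measured from the settled level in inhibitor. Upward shifts will not be excluded as acid quenching. Closing one pathway can depolarize the membrane and increase entry through the others, and 10 mV is enough to lift equilibrium chloride by roughly 50%.

Two follow-up measurements will determine how each upward shift is classified:

1. We will reapply the inhibitor in gluconate saline containing about 8 mM chloride. Loss of the shift will favor influx, while persistence will favor a pH or optical artifact. A pH indicator will control for effects of the substitution itself.
2. We will measure voltage in current clamp during inhibitor, agonist and both. Gramicidin recordings will establish whether voltage lies above the chloride reversal potential, as passive entry requires.

Even agreement between these tests leaves depolarization unproven as the cause, so we will claim that link only if holding voltage constant prevents the shift. Because no inhibitor is specific, pathway assignments will require several compounds.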